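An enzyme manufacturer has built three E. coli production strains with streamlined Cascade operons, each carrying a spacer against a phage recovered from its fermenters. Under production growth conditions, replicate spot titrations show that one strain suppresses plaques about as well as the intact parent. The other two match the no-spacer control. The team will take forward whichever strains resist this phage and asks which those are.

**When can results like these mislead?**

They mislead when normal plaquing is taken to mean that no DNA interference remains. A weakened system can fail against phage yet still hinder plasmid establishment. Separating weak activity from none would call for transforming pre-induced cells with target, escape-mutant and empty plasmids.

**Does that concern affect this decision?**

It does not, because the team is choosing strains for resistance to this phage, and the titrations measure that directly under the relevant growth conditions. Interference too weak to protect the cells would not qualify a strain, so detecting it with plasmids would leave the choice unchanged.

**How should the plates be analysed and reported?**

Calculate each titre as the plaque count divided by the volume spotted and the dilution, expressed as a fraction. Divide by the titre on the no-spacer strain to obtain the efficiency of plaquing, and compare the replicates with the parent's. Take forward the strain that matches the parent, and report that the other two give no detectable protection against this phage.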